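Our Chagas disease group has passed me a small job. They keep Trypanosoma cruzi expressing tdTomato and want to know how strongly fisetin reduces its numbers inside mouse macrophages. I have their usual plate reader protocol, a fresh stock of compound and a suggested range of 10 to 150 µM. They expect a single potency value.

Red light may not mean parasites here. Flavonol aglycones such as fisetin can leave macrophages with background at tens of micromolar, despite rinsing and blanking, so potency looks too weak. The evidence is limited and comes from Leishmania, but I have the same reporter and host cell type.

My IC50 will therefore come from stained slides, with amastigotes counted in 200–500 macrophages per culture. I will fit the fall, relative to vehicle, in percentage infected × mean amastigotes per infected cell. Dosing and washing uninfected macrophages will reveal which concentrations, if any, permit plate readings.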